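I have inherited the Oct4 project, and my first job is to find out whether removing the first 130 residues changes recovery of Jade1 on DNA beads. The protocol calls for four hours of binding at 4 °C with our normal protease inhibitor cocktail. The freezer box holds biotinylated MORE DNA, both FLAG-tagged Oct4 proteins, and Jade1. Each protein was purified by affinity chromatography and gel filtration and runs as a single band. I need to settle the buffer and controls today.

I should run the protocol as written, with the normal cocktail, and compare Jade1 recovery at matched Oct4 recovery.

A long incubation with this deletion would concern me in mammalian lysate. There, a truncated protein can be degraded selectively even in the cold, since routine cocktails do little against the proteasome. It then looks like a poor binder. In that setting I would put 20 µg/mL MG-132 in every lysate and check survival across the incubation. These three proteins are purified, however, so the reaction has no lysate to supply the degradation machinery. MG-132 is unlikely to contribute anything. I also dispense Jade1 myself, so neither Oct4 construct can change its input through co-expression.

My procedure will be as follows.

1. I will thaw the proteins on ice, spin out aggregates, and measure their concentrations. I will match the Oct4 versions by moles because their masses differ.
2. I will load one batch of streptavidin beads with MORE DNA and divide it evenly. This site binds Oct4 dimers and favors Jade1 recruitment over the simple octamer, so it suits the question.
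3. I will assemble full-length, truncated, and no-Oct4 reactions, giving each the same amount of Jade1 and saving an input sample.
4. I will bind for four hours at 4 °C in 100 mM KCl and wash three times at the same salt concentration.
5. I will elute in sample buffer and blot for FLAG and Jade1 within the linear range.
6. I will divide bound Jade1 by input Jade1, subtract the no-Oct4 ratio, and compare independent repeats with similar amounts of Oct4 on the beads.

If the deletion reproducibly brings down less Jade1, I can take that as evidence that the missing region contributes to recruitment under these conditions.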